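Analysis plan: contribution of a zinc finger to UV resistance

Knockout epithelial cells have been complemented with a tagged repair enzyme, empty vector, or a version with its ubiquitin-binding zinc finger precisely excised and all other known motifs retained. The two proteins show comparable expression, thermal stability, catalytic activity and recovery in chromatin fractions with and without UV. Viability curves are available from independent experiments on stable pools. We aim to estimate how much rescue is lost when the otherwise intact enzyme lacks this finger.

The analysis will directly compare wild type, mutant and vector. Such a comparison can overstate a domain's role when a point substitution leaves a defective domain in place. In Polη, for example, UBZ point mutants can be depleted from chromatin and rescue worse than a nuclear-targeted protein with no UBZ. Our construct contains no altered finger that could cause such harm, and it is stable, active and normally associated with chromatin. The three existing pools are therefore sufficient.

1. Readings will be corrected for background and divided by the mean of the same pool's unirradiated wells. Technical replicates will be averaged within each experiment.

2. One form of dose-response curve will be fitted to all pools, separately for each experiment. Residuals will be inspected for systematic misfit.

3. The dose leaving 37% viability will be interpolated from each fit. These doses will be called W for wild type, M for the deletion and V for vector. Curves that do not cross that level will be repeated over a wider dose range.

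4. The primary outcome will be the fraction of rescue lost, (W − M)/(W − V), calculated with controls from the same experiment. Runs in which wild type fails to separate from vector will be reported as assay failures, because the ratio is then unstable.

5. We will present the individual values, their mean and a 95% confidence interval, with the independent experiment as the unit of replication.

A value near one will indicate that rescue largely requires the finger, and an intermediate value will indicate a partial contribution. A value near zero will indicate that the finger is dispensable while the enzyme's other contacts remain intact. Conclusions will be limited to ectopic expression in this cell line and to this viability assay.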